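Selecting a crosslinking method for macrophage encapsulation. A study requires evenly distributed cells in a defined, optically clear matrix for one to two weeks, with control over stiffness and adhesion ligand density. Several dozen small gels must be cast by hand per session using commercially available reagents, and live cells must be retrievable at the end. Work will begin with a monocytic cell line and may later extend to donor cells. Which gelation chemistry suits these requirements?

Photoinitiated thiol-norbornene PEG fits best. It is clear and defined, lets you vary stiffness and ligand density independently, and stays liquid until illuminated, then sets before cells settle.

Start with 4 to 6% multi-arm PEG-norbornene, an MMP-cleavable dithiol crosslinker, 1 to 2 mM thiolated RGD and 0.05% LAP. Cure at 365 or 405 nm and 5 to 10 mW/cm² for about a minute, remixing between small batches. Retrieve cells with roughly 1 mg/mL collagenase for 30 to 60 minutes, checking that your surface markers survive. Use low-endotoxin reagents to avoid activation.

With THP-1, encapsulate monocytes and differentiate in the gel (200 nM PMA, 72 hours), since cells differentiated beforehand can survive poorly. This varies between labs, so check viability both ways.

If donor cells prove sensitive to radicals, PEG-vinyl sulfone Michael addition uses the same peptides without light, although slower gelation allows settling. PEG-maleimide usually sets too quickly for even hand mixing.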